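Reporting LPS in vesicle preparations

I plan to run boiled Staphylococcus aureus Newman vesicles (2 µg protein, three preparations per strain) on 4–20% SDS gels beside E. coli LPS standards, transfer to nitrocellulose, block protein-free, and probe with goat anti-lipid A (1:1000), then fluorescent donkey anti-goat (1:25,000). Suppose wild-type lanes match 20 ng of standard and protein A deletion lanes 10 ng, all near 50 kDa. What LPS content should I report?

Report no LPS content from this blot, because these bands are almost certainly antibody-binding proteins. S. aureus is Gram-positive and makes no LPS, and contaminating LPS would run as a low-molecular-weight smear or ladder, not a band near 50 kDa. That size fits protein A, which can bind IgG regardless of its specificity, even after boiling and transfer. Deleting it halves the signal, and the remainder is probably Sbi, a second IgG-binding protein of similar size.

To confirm this, probe with non-immune goat IgG and with secondary alone, and test proteinase K-digested vesicles, which should lose the band. If you need an endotoxin figure, use a recombinant factor C assay with spike-recovery controls.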